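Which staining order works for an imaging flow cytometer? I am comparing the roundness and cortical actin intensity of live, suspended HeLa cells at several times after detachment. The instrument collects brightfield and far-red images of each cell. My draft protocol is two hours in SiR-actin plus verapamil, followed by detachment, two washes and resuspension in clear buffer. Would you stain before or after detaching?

Stain beforehand, but use SiR-XActin without verapamil. The cytometer takes only a snapshot, yet your cells will have spent hours alive in the dye. SiR-actin stabilises actin, and combined with verapamil it can set HeLa cells blebbing within an hour, which your software would score as lost roundness. Omitting verapamil alone is no guarantee, as even 100 nM can cause blebs and aggregates over six hours.

Give the cells 0.5–1 µM SiR-XActin for about two hours at 37°C. It binds far more weakly and labels evenly, but it also leaves quickly. Drop the two washes, and put the same concentration in the detachment solution and resuspension medium. Otherwise, fading could masquerade as loss of cortex.

Detachment can itself cause blebbing, so take a solvent-only sample through the entire schedule and compare brightfield circularity and blebs at each time. Check stained cells for bright aggregates, and select the lowest dose that outlines most of them. This control matters because the evidence is mainly qualitative and may not carry over to suspended cells.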